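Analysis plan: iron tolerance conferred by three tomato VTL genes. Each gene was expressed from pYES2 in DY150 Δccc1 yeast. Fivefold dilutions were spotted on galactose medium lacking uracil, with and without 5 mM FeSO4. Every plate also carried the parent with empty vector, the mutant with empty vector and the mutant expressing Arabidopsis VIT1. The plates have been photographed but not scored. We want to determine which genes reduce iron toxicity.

Negatives obtained in BY4741 would need retesting in DY150, because BY4741 can conceal rescue by plant VTLs. These plates already use DY150, so scoring will proceed without a change of strain.

We will first confirm that everything grows without added iron, and that high iron suppresses the empty-vector mutant while the parent and VIT1 control grow. Any candidate that outgrows the empty-vector mutant on iron will count as rescuing, even if it trails the parent. The others will be reported as not complementing under these conditions, which leaves transport in tomato possible.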